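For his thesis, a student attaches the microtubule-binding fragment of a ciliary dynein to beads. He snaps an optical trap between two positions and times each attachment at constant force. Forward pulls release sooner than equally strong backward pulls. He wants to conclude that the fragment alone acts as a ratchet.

**1. What has he assumed?**

He assumes that loading history is irrelevant. Yet jumps can create asymmetry, possibly by altering the bond. This is documented for only one fragment, so his needs checking.

**2. Would discarding early releases help?**

No. The surviving bonds experienced the same jump.

**3. How can he check?**

He should ramp from zero force at 5–6 pN/s both ways. Measured loading rate times rupture-force density, divided by surviving fraction, gives the release rate at each force. Disagreement with his jump rates makes the asymmetry protocol dependent.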